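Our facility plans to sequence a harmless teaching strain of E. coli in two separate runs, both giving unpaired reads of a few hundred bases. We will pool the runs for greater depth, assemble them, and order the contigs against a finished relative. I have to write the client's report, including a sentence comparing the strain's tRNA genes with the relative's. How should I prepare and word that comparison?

Pooling adds depth but leaves read length unchanged, so be ready for a low count. K-12 drafts made from unpaired 400-base reads with Newbler and SynMap display about half the reference's tRNA genes, even at 50-fold coverage. Tandem clusters and rRNA operons at contig breaks account for nearly all the rest.

To establish your own figure, put the relative, the entire contig set and the ordered sequence through one predictor with the same settings. Align the draft to the relative, record where each locus drops out, and search the raw reads for missing genes, particularly isolated ones away from breaks.

If the pattern matches, you can safely write, "The draft underrepresents tRNA genes at repeat-associated contig breaks, probably reflecting reads too short to span these regions." It would go too far to say that the strain has lost those genes, that read length is the proven cause, or that longer reads will recover them all.

Report all three counts with the sequences scanned, deliver every contig, and recommend no third run merely to increase the total.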